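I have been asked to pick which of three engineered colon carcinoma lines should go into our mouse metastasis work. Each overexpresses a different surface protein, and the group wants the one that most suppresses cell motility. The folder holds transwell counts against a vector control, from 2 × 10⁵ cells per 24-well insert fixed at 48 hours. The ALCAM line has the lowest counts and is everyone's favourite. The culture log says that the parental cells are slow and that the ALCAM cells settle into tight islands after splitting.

Before I rank anything, I need to know whether a low count means a slow cell. ALCAM is an adhesion molecule, and those islands suggest stickier cells. On a packed membrane, such cells can rejoin after dissociation and hold one another on top. Even a faster line could then score lowest, and we would spend mice on the wrong candidate.

Coverage is cell number times footprint divided by membrane area. Assuming cells 15 µm across, that is 200,000 × 177 µm² ÷ 33 million µm², or the whole membrane before spreading. These counts cannot settle the choice, so here is my plan.

1. Above all, I will repeat the assay at 2 × 10⁴ cells per insert, roughly a tenth covered, even though the cells are slow. Inserts with 2 × 10⁵ will run beside them.
2. I will pilot all three lines and the control at 4, 8 and 16 hours, adjusting as needed but staying under the doubling time. Piloting only the control would hide any stickiness.
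3. I will examine each upper surface before swabbing and take the earliest countable time at which the sparse cells are mostly single in every line.
4. If few cells cross, I will count entire membranes and add inserts before considering more cells or hours.
5. I will divide each line's count by the control's at each density and time, then compare densities at matched times. Similar ratios argue against a crowding effect. If a ratio shifts or crosses one, I will report both values and rank on the sparse one.
6. To check adhesion, I will shake single cells in a nonadhesive dish at about 80 rpm for 15 minutes and count clusters exceeding ten cells.
7. ALCAM can be shed, so I will also put each line's conditioned medium beneath parental cells to look for a separate soluble effect.

The evidence for outright reversal is narrow, and ALCAM may still win. I will nominate a line once I have the sparse ratios.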